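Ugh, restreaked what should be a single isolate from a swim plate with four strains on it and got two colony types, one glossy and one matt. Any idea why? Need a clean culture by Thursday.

You most likely picked up two strains, since swimmers mingle in soft agar well beyond their visible edges. Even a clear gap between colonies can be full of live cells, so don't repick from the swim plate. Less likely, one strain is switching its capsule or exopolysaccharide production.

Today, suspend one well-isolated colony of each type separately in saline, vortex, and streak thinly on dry 1.5% agar. Glossy colonies can hide passengers, so repeat once if time allows. Streak the four parent stocks alongside for comparison, and use colony PCR or a distinguishing antibiotic marker if you have one.

If each type breeds true and matches a different parent, it was a mixture. If one keeps producing both, suspect switching. Start Thursday's broth from a single colony on Wednesday, with a purity plate. If you only need the original strain, streak its freezer stock today as insurance.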